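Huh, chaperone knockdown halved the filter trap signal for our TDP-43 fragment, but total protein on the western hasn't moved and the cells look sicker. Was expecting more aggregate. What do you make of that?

My best bet is that the fragment has shifted into species the trap misses. Cellulose acetate retains only large, detergent-resistant material, and some chaperones help pack misfolded protein into inclusions. Losing one could leave more small, toxic oligomers with the total unchanged, though your data don't establish that yet.

I'd consider these causes, in this order:

1. The aggregates are smaller or more SDS-sensitive. Put nitrocellulose under the acetate to catch what passes through, and compare your usual SDS concentration with a milder detergent. SDD-AGE should show a size shift among SDS-resistant polymers, but can miss small oligomers. For those, try cross-linking detergent-free lysate in PBS before SDS-PAGE, titrating from 0.005% glutaraldehyde so that a soluble control stays monomeric.

2. You're losing the cells with the most aggregate. Sick cells detach and disappear during washes, while equal protein loading hides the loss. Pool floating and attached cells, and harvest about 24 hours earlier.

3. Aggregate is being lost during preparation. A clearing spin can remove large inclusions, and the western may miss material stuck in the wells. Use uncleared, benzonase-treated lysate and load three or four twofold dilutions, since filter traps are easily nonlinear.

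4. The knockdown has induced other chaperones and really reduced aggregation. This is particularly plausible if you targeted HSP90 or HSC70. Blot for inducible HSP70 and HSPB1.

The quickest way to separate these is one repeat with the floaters collected separately. Save some whole lysate, split the rest into RIPA-soluble and 8 M urea pellet fractions, and blot equal cell equivalents alongside the trap. More soluble fragment supports the first or fourth explanation, which the chaperone blot and size assays help distinguish. Aggregate-rich floaters point to the second, while an unchanged or larger pellet suggests preparation losses or SDS-sensitive aggregates. If it's still ambiguous, count inclusions per cell by immunofluorescence.

Include knockdown cells without the fragment, because chaperone loss alone may explain the sickness. If toxicity depends on the fragment and holds with a second siRNA or reverses on rescue, the oligomer idea is well worth pursuing.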